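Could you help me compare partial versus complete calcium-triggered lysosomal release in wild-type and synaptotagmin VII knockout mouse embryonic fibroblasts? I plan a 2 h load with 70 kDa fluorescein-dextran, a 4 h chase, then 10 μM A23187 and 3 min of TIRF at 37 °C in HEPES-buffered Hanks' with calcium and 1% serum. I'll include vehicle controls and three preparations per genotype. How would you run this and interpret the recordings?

Fluorescein is quenched in acidic lysosomes, so fusion produces a flash as the lumen neutralises, followed by a spreading cloud as dextran escapes. Complete release returns the spot to background, while partial release leaves a punctum that may dim as it reseals and reacidifies.

A23187 bypasses receptors, but both genotypes receive the same stimulus, and your question concerns how fusion proceeds once calcium rises, so it suits this comparison.

Record a short baseline, add ionophore during acquisition, and image at roughly 5–10 frames per second with identical, low-power illumination. Count events showing both brightening and lateral spread, which distinguishes release from a lysosome merely approaching the membrane. Score them blind, using a fixed residual-intensity threshold a few seconds after the peak. Vehicle should produce few events.

Calculate the fraction of complete events per cell, then compare genotypes using the three preparations as replicates, reporting event frequency separately. A higher complete fraction in knockouts would indicate that synaptotagmin VII limits pore expansion or open time, and a lower fraction that it promotes full release.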